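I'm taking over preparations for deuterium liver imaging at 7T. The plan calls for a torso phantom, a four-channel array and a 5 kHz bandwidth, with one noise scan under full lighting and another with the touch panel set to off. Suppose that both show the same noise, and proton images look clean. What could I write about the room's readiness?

Neither scan has the suspected source physically disconnected. When a control only turns something down, its remainder sits in the baseline, and the outcome seems independent of it. I remember this from neutrophil recordings, where solutions chosen to silence an anion current leave enough flowing to distort the small currents of interest.

Here the panel might extinguish the lamps and leave their interference, probably because the drivers remain powered. Both scans would read high together. Proton images can't reassure me, since they sample about 300 MHz and I need 46. I could write only that the panel setting makes no difference. If the noise were 1.2 times its true floor, I'd unknowingly need 44% more scan time.

I'll get facilities to label the lighting breaker, starting the search in the technical room, and confirm that oxygen monitoring, ventilation, intercom and emergency lights work without it. Breaker off will be my reference for repeated scans of both panel settings. Unless panel off proves equally quiet, the breaker stays off for calibrations, prescans and liver acquisitions, with participants warned and monitored.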